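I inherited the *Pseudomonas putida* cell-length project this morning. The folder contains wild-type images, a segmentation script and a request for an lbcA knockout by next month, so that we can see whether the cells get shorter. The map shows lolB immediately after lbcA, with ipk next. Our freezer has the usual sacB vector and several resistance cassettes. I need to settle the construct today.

First I must check what the downstream genes do and how this locus has been disrupted in relatives. Both lolB and ipk are essential. In *P. aeruginosa*, the workable allele is an aacC1 replacement running with the operon, while the reversed and in-frame versions are not recoverable. That outweighs my liking for unmarked alleles. An intact reading frame won't help if I remove an internal promoter or make the RNA unstable. I would just keep picking wild type and might wrongly call lbcA essential.

So I'll use aacC1 with its own promoter, aimed at lolB. I need to check that our copy has no trailing terminator and that my junction spares lolB's ribosome-binding site and start codon. Gentamicin goes into the sucrose plates, and PCR must show neither backbone nor intact lbcA. I won't flip the marker out afterward.

I am extrapolating from one strain of another species, and promoter rescue is only a plausible explanation. I'll therefore run RT-qPCR on both neighbors alongside wild type, and trust a length change only if lbcA alone reverses it in trans.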